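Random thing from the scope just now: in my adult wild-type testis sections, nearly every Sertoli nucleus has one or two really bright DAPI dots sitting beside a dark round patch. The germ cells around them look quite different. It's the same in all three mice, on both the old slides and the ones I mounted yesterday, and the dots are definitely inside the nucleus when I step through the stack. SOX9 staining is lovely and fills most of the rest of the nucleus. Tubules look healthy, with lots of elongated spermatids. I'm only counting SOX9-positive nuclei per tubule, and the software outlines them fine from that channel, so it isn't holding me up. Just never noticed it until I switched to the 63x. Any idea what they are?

Those are chromocenters sitting beside the nucleolus, and they're a normal hallmark of mature mouse Sertoli cells.

The dark round patch is the large nucleolus, which is mostly RNA and protein and so takes up little DAPI. The bright dots are pericentromeric heterochromatin from many chromosomes, gathered into one or two clumps. Mouse major satellite DNA is both tightly packed and AT-rich, which is what DAPI binds best. Older histology texts call them satellite bodies, and the nucleolus with its two flanking dots is often described as tripartite.

Whether you see one or two depends partly on the section plane and partly on real variation between cells. The germ cells arrange their heterochromatin differently, with round spermatids, for example, usually having a single central chromocenter. SOX9 occupies the more open chromatin, which is why it fills the rest of the nucleus.

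Carry on counting as you are. If the software ever splits a nucleus around the dark patch, turn on hole filling in the SOX9 mask. The pattern also gives you a handy DAPI check on any doubtful cell, though it's less reliable in young pups, whose Sertoli cells have several smaller chromocenters.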